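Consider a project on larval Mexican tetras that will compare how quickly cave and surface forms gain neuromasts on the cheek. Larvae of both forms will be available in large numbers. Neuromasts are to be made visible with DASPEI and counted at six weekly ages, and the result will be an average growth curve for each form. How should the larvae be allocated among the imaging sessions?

Use fresh larvae at each age, and test restaining in a small group alongside them. The reasoning follows from how counts arise.

Let N be the true neuromast number at a given stage, and let p(k) be the fraction detected on the kth DASPEI exposure. The expected count is N × p(k). If the same larvae return weekly, stage and k rise together, so changes in N cannot be separated from changes in p.

In developing sticklebacks, detection becomes unreliable with repeated DASPEI, though the evidence amounts to anecdote and laboratories disagree. Whether tetras behave likewise is an open question. Fresh larvae hold k at 1, removing staining history from the curve at the cost of more animals.

The same expression gives the test. Restain one group through all six sessions. Each time, divide its mean count by that of stage-matched, first-exposure siblings, with equal handling, anaesthesia and imaging. This estimates p(k)/p(1). Compare brightness too. Good labelling in both groups and ratios near 1 throughout would justify future restaining.

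For these average curves, stain each larva once.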